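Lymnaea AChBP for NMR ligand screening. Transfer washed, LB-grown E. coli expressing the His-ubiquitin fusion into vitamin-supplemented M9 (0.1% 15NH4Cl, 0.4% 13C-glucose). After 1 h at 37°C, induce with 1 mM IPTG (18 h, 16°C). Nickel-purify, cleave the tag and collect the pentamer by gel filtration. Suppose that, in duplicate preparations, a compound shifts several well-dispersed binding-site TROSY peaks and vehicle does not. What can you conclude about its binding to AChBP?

The compound binds AChBP, most likely at the acetylcholine site between subunits. Shifts in several binding-site peaks, reproduced in both preparations and absent with vehicle, indicate a specific interaction.

Could growth in labelled minimal medium have produced an unrepresentative protein? M9 may lower the yield, but 15N and 13C have negligible effects on folding or binding. Gel filtration selected the pentamer, and the well-dispersed peaks show that the protein being observed is folded. Misfolded material would give crowded or broadened signals instead. The result therefore applies to ordinary unlabelled AChBP, and the compound can be taken forward as a hit, with a titration to assess its affinity.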